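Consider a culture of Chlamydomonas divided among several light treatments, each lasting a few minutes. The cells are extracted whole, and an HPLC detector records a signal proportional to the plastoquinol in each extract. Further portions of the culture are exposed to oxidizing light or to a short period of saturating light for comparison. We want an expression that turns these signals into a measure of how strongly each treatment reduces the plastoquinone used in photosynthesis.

Begin with what the extract preserves. Illuminate 10–15 million cells on a glass-fiber filter and grind them, still illuminated, in dry-ice-cold ethyl acetate. An untreated aliquot gives the signal k[PQH₂], where k is the detector response. An equivalent aliquot reduced with 5 mM NaBH₄ gives k([PQ] + [PQH₂]). Their ratio is F, the reduced fraction of the total.

Let a be the rapidly accessible share, x its reduced fraction, and y the reduced fraction of the stored remainder. Then:

F = ax + (1 − a)y.

Ten minutes of light above 700 nm at 50 µmol m⁻² s⁻¹ sets x near zero, as checked with 20 µM DCMU. Thirty seconds of white light at 2,000 µmol m⁻² s⁻¹ sets x near one, as checked with 5 µM DBMIB added one minute ahead. Two dark hours with aeration or anoxia provide respective independent checks. If storage stays at y₀ in both references:

F_ox = (1 − a)y₀ and F_red = a + F_ox.

Normalizing a sample therefore gives:

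I = 100(F − F_ox)/(F_red − F_ox) = 100[x + (1 − a)(y − y₀)/a].

The usual reading, I = 100x, requires storage to remain unchanged. DBMIB agreement supports x = 1 in the reference but places no constraint on y minutes later. With a near 0.3, any change in y is magnified more than twofold. Moderate light can take F to about two-thirds when F_red is about half, putting I well above 100%. The storage term can also contribute below 100%.

It follows that F should be reported first, with both references and the spectrum, intensity and duration, and I second as an uncapped index. Match treatment durations, recalibrate for each strain and growth condition, and propagate reference errors through the small denominator.

Exchange with storage is inferred, and this derivation assumes a constant total. If I overshoots, follow F and total plastoquinone per cell over time to test for recruitment or synthesis.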